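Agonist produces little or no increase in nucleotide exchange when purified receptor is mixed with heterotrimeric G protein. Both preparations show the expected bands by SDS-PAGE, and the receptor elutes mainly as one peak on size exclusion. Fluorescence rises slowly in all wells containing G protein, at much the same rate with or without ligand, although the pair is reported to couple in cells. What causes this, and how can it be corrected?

The likeliest cause is that the receptor couples poorly in detergent, having lost the lipids that support its active state and concentrate the G protein beside it. The slow rise is probably basal exchange, suggesting that Gα is functional. Clean bands and a single peak do not establish that the receptor is active.

First, confirm that excess unlabeled GTPγS prevents the rise. Then test the G protein with a receptor known to work, and measure ligand binding to your own. Failure with the control receptor implicates the G protein or assay, poor binding implicates your receptor, and passing both points to the coupling conditions.

I would work through the causes in this order:

- The detergent is unsuitable or too concentrated. Try about 0.001 to 0.01% LMNG with a tenth as much CHS, allowing for detergent carried in with the proteins. If that fails, use POPC/POPG nanodiscs or liposomes.
- Basal exchange hides the response, especially with Gi or Go. Titrate GDP from 0 to 10 µM, remembering that it competes with the probe. Start with 100 to 250 nM heterotrimer, 100 nM BODIPY-FL-GTPγS and 5 mM MgCl2, and titrate receptor up to 1 µM. Preincubate with saturating full agonist for 20 to 30 minutes, and read immediately after mixing to catch any fast phase.
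- Little of the receptor is functional or available. Purify it with agonist present, wash out any antagonist, and check for stabilizing mutations or intracellular fusions that were absent from the cell experiments.
- The heterotrimer is incomplete. Gα exchanges nucleotide alone, but efficient coupling needs Gβγ and an intact, untagged Gα C terminus. Confirm that the subunits coelute, and use lipidated G protein for bilayer experiments.

If the window stays small, switch to GTP turnover or radiolabeled GTPγS binding, since fluorescent nucleotides suit some Gα subtypes poorly. Receptor-containing membranes mixed with your G protein are a useful fallback, and activity there places the loss at solubilization or purification.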